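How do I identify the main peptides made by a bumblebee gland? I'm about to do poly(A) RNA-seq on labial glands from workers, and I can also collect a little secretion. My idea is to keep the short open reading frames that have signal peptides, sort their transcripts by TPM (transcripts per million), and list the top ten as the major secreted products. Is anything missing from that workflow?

Best answer: Add a look at coverage between sorting and writing the list. TPM rewards reads anywhere on a transcript, including those that encode no peptide. In one ant species, a pair of venom peptide genes score very highly because their long 3′ untranslated regions (UTRs) are covered much more deeply than their coding sequences (CDSs), yet the peptides are scarce or undetected. Nobody knows how common this is in bees, so I would do the following.

1. Make sure the library covers whole transcripts. A kit that reads only 3′ ends can conceal the imbalance, and its rankings need peptide evidence.
2. Load your top genes in a genome browser, and confirm where each gene and CDS begins and ends.
3. Work out mean 3′ UTR depth ÷ mean CDS depth. If the profiles are flat, carry on with TPM.
4. Get that figure for strongly expressed transcripts in the same library that resemble your candidate in overall and UTR length. Poly(A) libraries can favor 3′ ends generally. If these controls are just as tilted, sort out that bias first.
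5. When a candidate is far more tilted than its controls, check for wrongly mapped reads. If the mapping holds up, rescore every candidate as aligned bases inside the CDS ÷ CDS length.
6. Publish both orders. The CDS score is a sensible first attempt with no assurance of a better match to peptide levels, and it could penalize a real product whose CDS was captured badly. Coverage alone cannot separate that case from a true shortage of coding RNA.
7. Where the orders conflict, analyze your secretion by mass spectrometry. Absence from an untargeted run is weak evidence, so use a targeted assay with calibration standards before rejecting an important gene.

If a gene reaches your top ten through surplus UTR reads, call it a major product only once you have measured plenty of its peptide.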